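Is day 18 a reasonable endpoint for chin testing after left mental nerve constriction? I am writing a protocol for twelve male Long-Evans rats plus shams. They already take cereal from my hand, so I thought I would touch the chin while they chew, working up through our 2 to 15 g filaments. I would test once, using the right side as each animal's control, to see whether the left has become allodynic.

The date matters less than your control. By then the right side's threshold may have roughly doubled, so a normal left side would appear allodynic. Add three preoperative sessions and assess each side's change against shams.

Feeding is a good idea, provided you train the rats to stand up and eat from your fingers without pausing or snatching. However, chewing rats typically withdraw at around 16–32 g, so add 26, 33 and 40 g filaments. Independent confirmation is lacking, so make sure your baselines sit below that ceiling before operating.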